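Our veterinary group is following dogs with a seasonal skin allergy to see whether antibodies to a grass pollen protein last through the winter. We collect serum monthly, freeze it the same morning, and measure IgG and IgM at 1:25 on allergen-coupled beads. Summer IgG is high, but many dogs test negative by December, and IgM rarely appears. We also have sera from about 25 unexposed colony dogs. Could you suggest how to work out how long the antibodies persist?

Each of your readings is produced in two stages: dog antibody binds the bead, and a labelled secondary then binds that antibody. Complement, which survives prompt freezing, can interfere between the stages, probably by depositing on the bound antibody. In mouse serum the loss can be twofold to tenfold. A similar loss in dogs would leave summer samples positive and make low winter levels look absent.

Whether dogs behave this way needs testing, as reports from other laboratories and species are inconsistent.

1. Select samples from the season's start, its peak and winter, along with unexposed sera. Make two aliquots of each, and give one a single 30-minute incubation at 56°C before adding diluent.
2. Measure both on one plate at 1:20, 1:40, 1:80 and 1:160, keeping the isotypes separate. Dilution may free up a large IgG signal, but a small IgM signal may need heat to appear at all.
3. Work out each heated/unheated median fluorescence ratio. Values clearly above those of unexposed dogs suggest masking, and so do unheated readings that increase on dilution.
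4. Use all the colony sera to set a mean plus three standard deviations cutoff for every isotype, dilution and treatment. Heated patients must be judged against heated negatives, whose background may be higher.
5. Confirm that allergen-free beads remain quiet and that heated samples titrate downward.
6. To investigate the cause, add about 4 units of guinea pig complement per 240 µL of diluted, heated sample. The signal should sink toward its untreated level. Heat may also change epitope accessibility, so complement may not explain everything.
7. If heating improves separation without damaging the antibodies, apply it to every month at the best dilution, likely 1:20. Otherwise, omit it.

Express persistence as each dog's last month with detectable antibody under the chosen conditions.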